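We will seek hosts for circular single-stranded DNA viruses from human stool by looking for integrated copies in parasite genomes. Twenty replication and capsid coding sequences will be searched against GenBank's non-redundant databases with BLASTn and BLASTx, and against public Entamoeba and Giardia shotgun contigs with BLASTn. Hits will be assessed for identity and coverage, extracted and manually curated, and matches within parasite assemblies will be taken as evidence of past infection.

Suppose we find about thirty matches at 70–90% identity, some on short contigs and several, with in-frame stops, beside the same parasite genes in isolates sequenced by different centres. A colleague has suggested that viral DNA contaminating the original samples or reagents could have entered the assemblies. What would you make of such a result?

Your colleague's mechanism is possible, since small circular DNAs occur in reagents and stool and can end up in assemblies. It could explain a short contig containing only viral sequence. To explain your best hits, however, contamination would have to supply disrupted viral genes and be misassembled beside the same parasite genes at separate centres. That is very unlikely, whereas an inherited insertion decaying over time predicts both the shared position and the stops. The 70–90% identity fits this too, although alone it would not exclude a contaminating relative.

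The agreement would mean less if every assembly had been built against one reference, copying its error. Shotgun contigs are normally assembled de novo, so I doubt that, and the assembly records and raw reads spanning the junctions would readily settle it.

I would take the shared, flanked copies as real endogenous viral elements, showing that relatives of your viruses infected that parasite's ancestors. This makes the parasite lineage the likely host of the corresponding stool viruses, without demonstrating current infection. Count each shared locus once, and keep the short contigs provisional until reads link them to parasite DNA. Your conclusion doesn't depend on them.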